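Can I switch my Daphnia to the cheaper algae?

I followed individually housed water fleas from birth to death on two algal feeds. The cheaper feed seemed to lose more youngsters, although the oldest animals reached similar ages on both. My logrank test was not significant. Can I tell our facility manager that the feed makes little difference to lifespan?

Not yet. When feeds differ mainly in early mortality, later deaths can dilute or cancel the logrank signal, so its p-value cannot bound the lifespan lost. Run the generalized Wilcoxon test, which emphasizes early deaths: `survdiff(Surv(day, dead) ~ feed, data = fleas, rho = 1)`. Report both tests, and judge the effect's size from the difference in Kaplan-Meier mean lifespan and its confidence interval. Because you have already seen the data, label Wilcoxon post hoc. Then prespecify it for a fresh cohort and check that the early losses recur before switching.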